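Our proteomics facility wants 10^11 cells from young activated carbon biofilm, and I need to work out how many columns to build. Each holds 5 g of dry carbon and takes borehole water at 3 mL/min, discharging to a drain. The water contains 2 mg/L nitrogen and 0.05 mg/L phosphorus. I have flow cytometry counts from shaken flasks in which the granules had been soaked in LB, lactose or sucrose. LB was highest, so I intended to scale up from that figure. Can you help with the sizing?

Cell counts from a closed flask reflect the small stock of nitrogen and phosphorus it started with. LB adds to that stock, while sugars do not. Your columns receive new minerals continuously, so the flask counts predict neither their best substrate nor their yield. Under flow, expect sucrose to give several times more attached cells than LB, which could greatly reduce the number of columns.

1. Settle the mineral budget first, using concentration × flow × time ÷ dry mass. In eight days, each column passes about 35 L, delivering 14 mg nitrogen and 0.35 mg phosphorus per gram. At a molar C:N:P ratio of 100:10:1, 10 mg substrate carbon requires about 1.2 mg and 0.26 mg. That assumes complete consumption and probably overstates demand, so your flow should suffice.

2. Shake 5 g of carbon in 250 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Calculate uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass, aiming for about 10 mg per gram.

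3. Rinse briefly, pack, and run the borehole water once-through. Run LB-loaded and unloaded columns alongside, because the expected ranking rests on a single groundwater.

4. Sample around day eight, with a sample on either side to locate this approximate peak. Biomass subsequently declines, so waiting longer is unlikely to help.

5. Sonicate every sample identically and count by flow cytometry per dry gram. One sonication may release less than half the cells, so use the extraction you intend for the real harvest.

6. Divide 10^11 by the recovered cells per gram for the best treatment, then by 5 g. Round up and add spare columns.

Tell the facility that this will be an early, low-diversity community, whose proteins should not be taken as representative of a mature filter.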